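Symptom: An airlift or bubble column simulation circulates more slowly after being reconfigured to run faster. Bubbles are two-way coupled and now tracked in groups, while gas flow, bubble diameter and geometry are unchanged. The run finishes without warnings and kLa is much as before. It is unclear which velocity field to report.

Such results arise when a parcel's force grows as the square root of its bubble count, which has been M-Star's default. Parcels of 50 roughly halve circulation, while longer gas residence props up kLa. Set the third-law coupling exponent to 1, since shrinking parcels recovers only part of the loss. Then verify velocity, holdup and kLa separately against individual tracking. Pilot-scale velocities should return. Industrial models may develop an unstable surface or gas fractions above one. If that forces a lower exponent, validate against measured circulation and holdup.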